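A fixed tissue section 50 µm thick is easy to handle, but the enzyme MboI, used in mapping chromosome contacts, digests its DNA poorly. Sections of about 10 µm work, possibly because the enzyme has less crosslinked material to cross. Whenever a reagent must travel inward, the sample's bulk can limit the result.

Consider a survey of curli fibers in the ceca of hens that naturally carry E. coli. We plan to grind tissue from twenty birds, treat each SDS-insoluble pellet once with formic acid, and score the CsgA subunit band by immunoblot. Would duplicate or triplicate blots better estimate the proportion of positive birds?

This plan also sends a reagent into packed material, and a target that it misses will be missed in every replicate. The acid stands where MboI stood, with cecal debris as the possible barrier. Triplicates could agree closely on a proportion that is too low.

In mouse gut, Salmonella curli can stay in the well after one treatment, while three yield monomer and dimer. For hens and E. coli this is only a suspicion, so test it before choosing replicate numbers. Give equal aliquots zero, one or three cycles of fresh 90% formic acid (500 µL), freezing (−80°C, 1 hour) and lyophilization (24 hours). Blot wells and lanes together. If extra cycles move signal out of the wells into bands, allow three cycles, a little over three days, for every batch.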